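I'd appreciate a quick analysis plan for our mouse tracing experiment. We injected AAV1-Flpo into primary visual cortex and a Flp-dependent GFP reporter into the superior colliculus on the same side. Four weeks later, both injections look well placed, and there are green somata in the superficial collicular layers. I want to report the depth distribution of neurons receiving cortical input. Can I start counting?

Yes, go ahead. AAV1's direction becomes ambiguous when the counted region projects back to the injection site, and that calls for comparison with terminal and retrograde tracer patterns. The colliculus sends no direct projection to visual cortex, so you can use the usual anterograde interpretation.

Count somata within the reporter's spread, measure their depths from the collicular surface, and summarize by mouse. Describe them as putative cortical recipients. Transsynaptic labeling has worked unevenly across labs, so check consistency between your animals and avoid reading unlabeled cells as lacking input.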